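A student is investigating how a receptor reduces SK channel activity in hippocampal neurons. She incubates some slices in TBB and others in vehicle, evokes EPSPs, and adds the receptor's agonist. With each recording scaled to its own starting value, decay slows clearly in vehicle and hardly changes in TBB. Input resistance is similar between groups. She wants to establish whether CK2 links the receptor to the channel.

Make apamin-sensitive current the deciding measurement, then work through these questions.

**1. Why can't her existing recordings settle the matter?**

TBB alone can lengthen EPSP decay by roughly a third or more, and it can still slow decay with SK channels blocked. An EPSP that is already long may have little room to lengthen further. The agonist can therefore look ineffective while removing about half the SK current. Scaling to the incubated baseline erases the warning, and input resistance need not change.

**2. How should she test the pathway?**

She should incubate separate slices for an hour or longer in vehicle, 10 μM TBB, 10 μM TMCB as a second CK2 inhibitor, or 100–200 nM Go6976 to test PKC.

Next, she obtains perforated patches with 80 μg/ml gramicidin in a potassium-based solution, blocking sodium and KCNQ currents with 1 μM TTX and 10 μM XE-991. She clamps at −50 mV, steps to +10 mV for 100 ms, and measures the outward tail upon return. She does this at baseline, in agonist, and lastly in 100 nM apamin.

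Each cell's surviving SK fraction is F = (I_agonist − I_apamin)/(I_baseline − I_apamin). She compares each inhibitor with vehicle using confidence intervals. If CK2 is essential, both CK2 inhibitors should bring F closer to 1. If only Go6976 does so, the evidence favors PKC.

**3. What should she verify before drawing conclusions?**

Published findings are mixed, so she must test her own preparation. She should compare raw baseline time constants, wash each inhibitor onto untreated cells for 20–30 minutes, and repeat this after apamin. Slowing that persists in apamin makes the apparent block inconclusive. She should also check that TBB and TMCB agree. Decay remains useful support where an inhibitor leaves the baseline alone.

Finally, small samples cannot exclude a partial CK2 role, somatic currents may miss events in spines, and different receptors may use different kinases.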